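Any synthetic chemist would expect hydrochloric acid to strip off an acid-sensitive protecting group and do nothing more. On a very electron-rich brominated ring, though, it can also swap bromine for chlorine, probably by reversing the bromination, and proton NMR barely distinguishes the products. What carries over to other fields is that reagents attack whatever they can, and an undiscriminating measurement hides the result.

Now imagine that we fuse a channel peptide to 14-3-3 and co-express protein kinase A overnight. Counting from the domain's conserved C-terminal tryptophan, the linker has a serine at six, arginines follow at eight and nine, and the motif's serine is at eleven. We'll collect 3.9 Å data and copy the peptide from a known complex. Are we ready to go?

Notice that we are inferring a product's identity from what we asked the reaction to do. That fails whenever a second susceptible group yields something similar. Our acid is the kinase, our vulnerable bromine is serine six, and our map is as undiscriminating as that spectrum. We might publish linker as channel.

So we aren't ready. The kinase can apparently phosphorylate a serine with arginines after it, and 14-3-3 can accept that segment backwards. The evidence is slim, and you couldn't deduce the reversal from chemistry. Measure from each nearby tryptophan's alpha carbon to the bound residue's. At 3.5 Å per residue, six reaches about 21 Å. A longer connection excludes it, but a shorter one doesn't exclude eleven, because tethers loop. Then count residues along the density and refine the feasible candidates in both directions. And if you haven't cloned yet, leave serine and threonine out of that linker.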